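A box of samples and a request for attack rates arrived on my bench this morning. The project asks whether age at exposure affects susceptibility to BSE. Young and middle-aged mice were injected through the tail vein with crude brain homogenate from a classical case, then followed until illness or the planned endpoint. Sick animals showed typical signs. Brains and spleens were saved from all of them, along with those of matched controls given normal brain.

The tail vein makes me pause over whether these tissues are enough. When vCJD or BSE blood products go in by that route, especially plasma, some recipients have abnormal prion protein only in spinal cord sections, and some fall ill with none detectable. Brain and spleen results then undercount transmission.

But that depends on what was injected, and these mice received crude brain from a classical case. Nobody fractionated it, and no blood product was involved. Standard brain testing is adequate for that inoculum, even intravenously, and the typical signs fit. I have no reason to request cords or to mark animals indeterminate for lacking them.

I'll run proteinase K western blots on coded brain and spleen samples, with positive and negative controls on each gel, and read the brain histology as usual. Each group's attack rate will be its positive animals divided by those tested. I'll give exact binomial intervals, compare the ages with Fisher's exact test, and list follow-up times and unrelated deaths, since the older mice had less time to develop disease.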